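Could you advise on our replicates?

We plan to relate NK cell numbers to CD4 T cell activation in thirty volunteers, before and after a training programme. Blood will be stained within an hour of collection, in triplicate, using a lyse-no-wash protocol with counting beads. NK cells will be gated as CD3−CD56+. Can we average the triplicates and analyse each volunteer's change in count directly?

Uneven cell loss during washing is the usual worry with counts, but your protocol has no washes.

More interesting is that you identify one cell type by the absence of its neighbour's marker. That fails when molecules have had the opportunity to relocate, much as an RNA spot can misplace its gene, possibly because the RNA has migrated. In direct culture with activated CD4 T cells, NK cells acquire CD3 and stain dimly for CD4, so strict gates undercount them.

Your samples, though, are fresh blood, with no period of co-culture, and conventional CD3 exclusion is appropriate there. Gate live CD3−CD56+ singlets as planned. Average the three tubes to give one count per visit, calculate each volunteer's change, and relate it to their change in T cell activation. Your sample size is thirty.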